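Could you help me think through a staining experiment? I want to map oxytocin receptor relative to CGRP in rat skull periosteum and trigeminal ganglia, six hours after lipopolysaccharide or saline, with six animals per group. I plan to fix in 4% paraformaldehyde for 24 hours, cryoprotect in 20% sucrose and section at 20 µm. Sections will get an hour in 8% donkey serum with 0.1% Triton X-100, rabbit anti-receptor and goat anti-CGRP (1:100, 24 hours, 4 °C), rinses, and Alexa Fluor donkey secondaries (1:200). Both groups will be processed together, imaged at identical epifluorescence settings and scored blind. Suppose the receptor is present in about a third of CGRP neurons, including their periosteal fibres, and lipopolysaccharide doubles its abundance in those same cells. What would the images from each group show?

For twice the receptor to give more signal, the antibody must not run out and the camera must not saturate. Assuming a stock near 1 mg/mL, 100 µL at 1:100 supplies about 7 pmol of antibody. A thousand positive neurons with a generous million receptors each amount to roughly 2 fmol, so antibody is in excess by thousands of times. A day is also ample for penetrating a permeabilised 20 µm section. Clipping is avoided by choosing your common exposure on the brightest sections.

I also considered whether tissue autofluorescence or sticky secondaries could pass for staining. Periosteal collagen and neuronal lipofuscin do fluoresce, but they would have to rival the specific signal to obscure the pattern. That is unlikely with ordinary fixation and donkey serum matched to donkey secondaries, and broad collagen bundles look different from beaded nerve fibres. Background should be similar in both groups and mainly compress the ratio: a signal rising from 100 to 200 over a background of 30 looks like a 1.8-fold increase. A section without primaries will show how much to subtract.

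Finally, doubling could lift faint cells above your detection threshold. This would change the count substantially only if many were barely visible after saline, which is more plausible for the finest fibres than for cell bodies.

With a receptor-specific primary, both groups should therefore show receptor staining in about a third of CGRP-positive ganglion neurons and in a subset of CGRP-positive periosteal fibres, with the rest showing CGRP alone. After lipopolysaccharide, the same population should be brighter in the receptor channel, approaching twofold after background subtraction, while the double-labelled proportion stays about the same. Measure receptor intensity within CGRP-positive profiles as well as counting them, because counts alone would miss the change.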